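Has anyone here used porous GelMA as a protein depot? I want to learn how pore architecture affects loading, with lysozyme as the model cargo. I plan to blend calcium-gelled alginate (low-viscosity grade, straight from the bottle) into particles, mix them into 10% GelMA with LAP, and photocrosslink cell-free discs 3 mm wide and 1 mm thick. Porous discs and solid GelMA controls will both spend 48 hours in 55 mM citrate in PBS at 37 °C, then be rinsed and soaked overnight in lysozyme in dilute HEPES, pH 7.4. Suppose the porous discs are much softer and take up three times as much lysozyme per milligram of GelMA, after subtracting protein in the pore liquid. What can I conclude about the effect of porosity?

The alginate starts as calcium-crosslinked particles, which become enclosed in a covalent GelMA network. Some loose chains may also mix into the precursor before curing. Citrate is small and should easily cross a 1 mm disc in 48 hours, so I expect it to strip the calcium and liquefy the particles.

The calcium can then leave, but the alginate has a harder route. Even a low-viscosity grade consists of long chains, and those in enclosed cavities must thread through 10% GelMA to escape. Particles touching the surface may empty, while buried ones may become pockets of trapped alginate solution, although labs report mixed results on whether alginate stays in GelMA after citrate. The discs would be softer in either case, so softness does not demonstrate removal.

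Rinsing should remove most of the citrate, and both groups received it, so it is an unlikely explanation for the difference. Any retained alginate, however, is present only in the porous discs.

Lysozyme then arrives with a strong positive charge, in a dilute buffer that provides little screening. It could bind GelMA, stay dissolved in the pores or form complexes with negatively charged alginate. Subtracting pore liquid at the bath concentration does not remove that last contribution, and dividing by GelMA mass credits it to the wrong polymer. A modest alginate residue could plausibly hold much of the extra protein.

Pores might instead speed entry, but lysozyme is small, and an overnight soak should reach much of a solid disc this thin. Added wall area is also a weak explanation for tripled uptake when protein can already enter the bulk gel.

I would conclude only that alginate-templated discs take up more lysozyme, with the effect of porosity still undetermined. I think retained alginate is the likeliest main cause, though that remains an expectation, and I am very sure this comparison cannot exclude it. Before attributing anything to architecture, I would make discs with covalently fluorescent alginate of the same grade, wash them identically, and digest them to measure whether enough remains to account for the extra lysozyme.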